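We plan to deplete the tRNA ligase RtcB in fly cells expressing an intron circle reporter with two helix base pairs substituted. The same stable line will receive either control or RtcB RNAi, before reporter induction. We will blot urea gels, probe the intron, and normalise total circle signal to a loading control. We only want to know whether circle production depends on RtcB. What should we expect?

Best answer: A substituted circle on a urea gel does invite caution. Such circles can trail wild type or form doublets while yielding the same junction sequence, probably owing to conformation or modification. Anyone who translates those positions into cleavage sites without sequencing risks inventing mis-splicing.

That mistake requires a conclusion drawn from how far the circle travels. Yours rests on how much there is, with one construct in every lane. It may well run slowly or as two bands, but neither changes the summed signal.

Since RtcB seals these introns, expect less circle after an effective knockdown. Quantify the total circle signal as planned, divide by the loading control, and compare the treatments across biological replicates. A consistent decrease supports dependence on RtcB.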